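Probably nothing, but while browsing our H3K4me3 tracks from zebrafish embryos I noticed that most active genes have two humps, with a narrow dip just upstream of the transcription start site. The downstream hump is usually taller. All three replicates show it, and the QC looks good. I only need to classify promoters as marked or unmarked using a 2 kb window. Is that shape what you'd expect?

Yes, that's the expected shape. The dip is the nucleosome-depleted region at the promoter, where there is little histone to carry the mark. The humps are the methylated nucleosomes on either side, and the downstream one is usually taller because H3K4me3 is concentrated on the first few nucleosomes in the direction of transcription.

A window of 1 kb either side of the start site suits your purpose. Count signal across the whole window relative to input, or accept any overlapping peak, and call a promoter marked if it passes in at least two of the three replicates. If you use counts, the log enrichment usually forms two populations, and the valley makes a sensible cutoff. Just avoid requiring a peak to cover the start site itself, since the dip could make an active promoter look unmarked.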